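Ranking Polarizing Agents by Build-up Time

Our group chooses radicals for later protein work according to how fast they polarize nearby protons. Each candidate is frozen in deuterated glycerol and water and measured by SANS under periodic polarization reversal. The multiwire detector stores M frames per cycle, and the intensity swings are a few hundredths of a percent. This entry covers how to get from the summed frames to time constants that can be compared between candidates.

Subtract the time-dependent part of an identically cycled solvent blank before fitting any time constant. The detector can carry a frame-locked modulation that survives mean subtraction and could reorder the ranking.

1. Minimize leakage past the beamstop, because bright spots spread their modulation along the wires to low Q.
2. Match the blank's microwave cycle, trigger, frames, geometry, beamstop and statistics to the candidates', so that it reproduces the artefact.
3. Do not normalize frames by a beam spot, since detector modulation there masquerades as changing transmission.
4. On one scale, remove each run's cycle mean to get Z, which discards the static background.
5. Evaluate C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M) over frames k. Timing information needs both.
6. Map atan2(S,C) in bright pixels, because regular row-to-row steps identify the detector's contribution.
7. Fit the candidate-minus-blank coefficients, which are free of the artefact if the detector stayed stable.
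8. Refit without the blank, allowing a smooth background in Q and time and NMR-constrained incoherent scattering. Leave candidates unranked if their separation is smaller than the disagreement between fits.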